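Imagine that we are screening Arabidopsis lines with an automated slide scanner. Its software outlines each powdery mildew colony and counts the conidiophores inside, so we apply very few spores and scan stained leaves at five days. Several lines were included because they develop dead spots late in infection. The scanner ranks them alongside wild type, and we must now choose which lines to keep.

Before discarding them, consider what we did to suit the software. A thin inoculum can make necrosis late and slight, so we imaged a fungus whose food supply was still intact.

Rerun those lines and wild type at around 100 conidia/mm², and scan at seven days. Turn off colony outlining and divide conidiophores by the leaf area sampled, dead tissue included. Keep the sparse run, because it detects early defenses. Experience with these settings is narrow, so look at your plants and make sure the spots arrive well before you scan.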